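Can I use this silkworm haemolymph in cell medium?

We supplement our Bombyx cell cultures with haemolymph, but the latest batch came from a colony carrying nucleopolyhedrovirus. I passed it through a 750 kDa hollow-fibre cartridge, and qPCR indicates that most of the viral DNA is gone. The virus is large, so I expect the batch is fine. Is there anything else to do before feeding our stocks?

Check its infectivity first. Nominal cutoffs can pass intact virus, and even 95% removal from a rich feed may leave enough to destroy a culture. Multiply the remaining copies per ml by the volume added to get the dose per flask. Then give spare susceptible cells the filtrate, unfiltered haemolymph or clean medium, and watch for cell damage and rising viral DNA. If the filtrate infects, lower the cutoff and repeat. Each virus needs its own calibration, and a negative assay cannot prove absence, so give irreplaceable stocks a clean batch.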